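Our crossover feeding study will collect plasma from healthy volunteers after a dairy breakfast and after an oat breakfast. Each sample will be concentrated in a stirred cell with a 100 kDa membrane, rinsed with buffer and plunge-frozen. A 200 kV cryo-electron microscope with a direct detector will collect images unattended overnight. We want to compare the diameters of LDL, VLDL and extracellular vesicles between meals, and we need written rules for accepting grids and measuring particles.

**Allocation of samples.** LDL diameters will not be taken from the stirred-cell material. A 100 kDa membrane retains immunoglobulins and fibrinogen, and rinsing leaves considerable albumin behind. These proteins project as a granular layer that hides LDL while larger VLDL stays recognizable. Measuring whatever is visible would undercount LDL and inflate average size, and pairing the meals cannot recover the missing particles.

Each sample will therefore be divided. One portion will go to NMR for LDL sizing. A second will pass through a 35 nm size exclusion column for clearer VLDL and vesicle images. That column depletes LDL and HDL along with the background, so it cannot supply the LDL outcome. The retentate will serve only for detecting VLDL.

**Pilot imaging.** We will start with aligned movies at 0.55 nm per pixel, −5 µm defocus and about 32 electrons/Å², and confirm that bilayers are resolved. Pilot counts will determine image numbers and frequency thresholds.

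**Grid acceptance.** Retentate grids will pass if thin vitreous ice shows filled spheres of roughly 30–80 nm without a bilayer, consistent with VLDL. After meals, chylomicron remnants may look similar. Graininess is expected. Objects of 18–25 nm will be logged as putative LDL, and vesicles near 50 nm should be occasional. Neither is required for acceptance.

**Measurement.** Automation will cover visible classes only. Vesicle segmentation will be trained on bilayers, supplemented with liposomes, because whole-particle models miss rare large vesicles. A Hough circle transform will supply diameters. Predictions will be checked against manual annotations for each preparation.

**Limitations.** Carbon adhesion prevents reading counts as plasma concentrations, and vesicles above 200 nm may flatten. Evidence for masking is qualitative and comes from one imaging setup, so we will assess it on ours by comparing equal amounts of purified LDL in buffer and in retentate.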